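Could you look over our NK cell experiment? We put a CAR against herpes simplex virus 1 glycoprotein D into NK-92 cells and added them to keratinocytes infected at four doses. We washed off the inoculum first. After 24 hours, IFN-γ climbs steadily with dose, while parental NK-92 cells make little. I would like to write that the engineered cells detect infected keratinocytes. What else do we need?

You need wells containing NK cells and purified virions, with no keratinocytes. Glycoprotein D sits on the viral envelope, so particles may trigger the CAR directly. Heavier infection releases more particles, which could produce your whole curve. Washing does not remove progeny released afterwards. This can happen with CAR T cells, but needs testing in your NK cells.

Start with 50,000 cells per well and either no virus or 0.5–8 infectious units per cell. Compare your CAR, an irrelevant CAR and parental cells, using PMA/ionomycin as a positive control. Measure IFN-γ at 24 hours. A response confined to your CAR indicates virion recognition.

Next, measure viral genomes in the infected-culture supernatants by qPCR. If virions alone give similar IFN-γ at matched counts, they could explain your signal. Do not subtract one value from the other, because the stimuli may not add.

Finally, stain unpermeabilised keratinocytes for glycoprotein D and measure their lysis against both control effectors. Surface antigen together with CAR-specific lysis would support the sentence you want to write.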